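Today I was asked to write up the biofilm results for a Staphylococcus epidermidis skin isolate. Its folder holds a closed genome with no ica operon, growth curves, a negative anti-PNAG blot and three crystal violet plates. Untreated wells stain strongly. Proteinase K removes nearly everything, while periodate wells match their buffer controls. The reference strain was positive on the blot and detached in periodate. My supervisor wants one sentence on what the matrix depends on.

Surviving periodate can mislead when a strain makes PNAG, because the oxidized polymer may still hold cells together. That happens in some labs and not others, so with a producer I would check by running dispersin B beside periodate. This isolate lacks the genes for making PNAG, and its blot agrees, so there is none for periodate to miss.

The ordinary reading holds. I will calculate removal from blank-corrected absorbances as 100 × (1 − treated/control) and write that the biofilm is protein-dependent and PNAG-independent under our growth conditions.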